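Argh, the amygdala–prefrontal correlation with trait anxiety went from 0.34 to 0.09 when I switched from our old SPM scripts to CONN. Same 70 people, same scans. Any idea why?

My best bet is denoising. By default, CONN regresses out white matter and CSF components (aCompCor), motion parameters and outlier scans, then filters at 0.008 to 0.09 Hz, whereas older SPM scripts often do much less. Anxious people may move or breathe differently, and the amygdala is vulnerable to both, so some of the 0.34 could have been artefact. If your scripts regressed out the global signal, that's another big difference, because CONN doesn't by default.

Next I'd suspect the regions. Check that you're using identical masks and hemispheres, and the same summary measure. CONN normally averages unsmoothed data within an ROI, while SPM's VOI tool takes the first eigenvariate, often from smoothed data, which matters for something as small as the amygdala. Also rule out a bookkeeping slip straight away: CONN matches covariates by subject order, so a list sorted 1, 10, 11 rather than 1, 2, 3 can wipe out an effect.

The quickest test is to export the 70 connectivity values from each pipeline, match them by ID, and plot them against each other and against anxiety. If you recover about 0.34 from the CONN values, the problem is in its covariate entry or group model. If a few people account for the change, inspect their motion, registration and signal dropout. If the values disagree broadly, load your old preprocessed images and masks into CONN, match the old settings, and change one thing at a time, starting with aCompCor. Check whether anxiety correlates with mean FD or the number of scrubbed scans, too. If it doesn't, try the FD trace's skewness, spectrum and autocorrelation before dismissing motion, since people with the same mean can move quite differently.

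Bear in mind that with 70 people the 95% intervals are roughly 0.11 to 0.53 and -0.15 to 0.32, so a modest true effect could yield either result. You can test the difference by bootstrapping participants. Choose the pipeline on its quality checks, such as how little connectivity depends on motion, and report both. If the association only appears with lighter denoising, I wouldn't build on it without replication.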